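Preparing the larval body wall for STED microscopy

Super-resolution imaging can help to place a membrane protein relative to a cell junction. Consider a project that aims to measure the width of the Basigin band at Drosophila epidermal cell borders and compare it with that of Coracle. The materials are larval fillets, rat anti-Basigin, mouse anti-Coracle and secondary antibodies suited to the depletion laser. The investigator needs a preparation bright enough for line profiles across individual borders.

Most workers would fix the fillets, add antibodies and check quality at the neuromuscular junctions. Such a slide can have brilliant junctions and sensory neurons yet no specific epidermal Basigin signal, which better optics cannot remedy. Epitope masking may be responsible, though the cause is unknown. The decisive change is to let the antibody bind before fixation.

1. Dissect a fillet and cover it, still alive, with rat anti-Basigin for 15 minutes at room temperature. Begin at 1:100 in saline, omitting detergent so that membranes stay intact.
2. Give three PBS rinses of 3 minutes each.
3. Transfer at once to 4% paraformaldehyde and shake gently for 18 minutes at room temperature.
4. Wash, permeabilize and block with Tween-20, for which 0.3% is a sensible but unoptimized concentration. The antibody is reported to need it in place of Triton X-100, but Tween-20 cannot rescue tissue that was fixed first.
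5. Counterstain with anti-Coracle, adding anti-HRP if dendrites are of interest.
6. Add secondaries, wash and mount, keeping every buffer free of Triton.

Prepare fixed-first and no-primary specimens in parallel and acquire them at the same settings. Titrate against epidermal brightness, since neuronal brightness is no guide to it. Label should outline the cells and follow some stretches of dendrite, overlapping Coracle.

Fine measurements call for particular caution, because an antibody can cluster its target on living cells. Check the distribution independently before interpreting band widths. Basigin GFP protein traps give a similar overall pattern, although tags can themselves shift localization. Epidermal knockdown offers a further test of specificity. The procedure reveals only accessible extracellular epitopes, and its support is qualitative and limited to one antibody. With any other, test both orders and both detergents.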